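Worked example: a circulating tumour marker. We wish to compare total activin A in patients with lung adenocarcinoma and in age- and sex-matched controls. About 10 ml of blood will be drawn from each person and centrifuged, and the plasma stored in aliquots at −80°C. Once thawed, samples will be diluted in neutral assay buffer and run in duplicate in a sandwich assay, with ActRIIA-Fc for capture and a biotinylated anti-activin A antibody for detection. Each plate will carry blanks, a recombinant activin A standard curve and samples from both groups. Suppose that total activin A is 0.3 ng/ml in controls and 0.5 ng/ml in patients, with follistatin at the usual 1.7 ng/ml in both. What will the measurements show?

Let's follow activin A from the vein to the well. In plasma it is largely bound to follistatin, which wraps around the dimer and covers its receptor-binding surfaces. Our capture reagent is a receptor, so it needs precisely the surface that follistatin hides. Whether the detection antibody can see the complex hardly matters if we never capture it.

Is there enough follistatin? At about 26 kDa, activin A is roughly 12 pM in controls and 19 pM in patients. Follistatin, at about 35 kDa, is roughly 50 pM. With two follistatins per dimer, we need about 24 and 38 pM, so there is enough for both groups, and plasma also contains the related blocker FSTL3. Binding is tight and dissociation very slow. Centrifuging, freezing and thawing will not usefully release it, nor will neutral dilution, and the immobilised receptor will recover little during an ordinary incubation. Our recombinant standard has no follistatin, so its curve will look excellent.

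Now we check the remaining materials. Tubes and tips can adsorb free activin, especially dilute standards, but carrier protein keeps that loss modest. The Fc portion can attract rheumatoid factor or heterophilic antibodies, giving occasional false signals, while plasma biotin should wash away before the biotinylated antibody is added. These effects are small or sporadic beside the masking of most of the analyte.

We should therefore expect both groups to read far below 0.3 and 0.5 ng/ml, probably near the blank. Any patient excess will reflect a small accessible fraction and will not measure the true difference. To obtain total activin A, we should use an antibody pair validated for it, with a dissociating pretreatment such as SDS and heat applied to samples and standards alike. Acidifying and simply neutralising could let follistatin rebind. Before using patient samples, we should confirm full recovery of activin A preincubated with excess follistatin in plasma.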